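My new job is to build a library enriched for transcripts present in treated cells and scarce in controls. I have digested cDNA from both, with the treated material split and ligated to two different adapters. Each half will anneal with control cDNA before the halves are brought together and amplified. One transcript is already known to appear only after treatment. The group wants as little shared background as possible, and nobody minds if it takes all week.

My instinct is to prolong the first hybridization, since that improves normalization and subtraction. But it also consumes the strands I need later. An abundant fragment's single-stranded concentration drops to about 1/(kt), with k the reassociation constant and t the time. Only those survivors can form the two-adapter hybrids that amplify. Pooling in the same buffer leaves annealing stalled, so past roughly 18 hours I could lose the library altogether. Fresh driver brings no adapters, and I can't rely on more PCR cycles.

So a long first step commits me to driving the second harder. Extra PEG does that by raising effective concentrations.

1. I'll mix about 10 ng of each tester separately with a 60-fold excess of control driver, in 5 µl of hybridization buffer with 5% PEG 6000–8000.
2. I'll denature under oil and hold at 68 °C for about 45 hours.
3. I'll pool without melting again and bring PEG to 15%. The stock volume is V × (target − current)/(stock − target), where V is the pooled volume. With 55% stock, that is 10 × 10/40 = 2.5 µl.
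4. After another 24 hours, I'll dilute, fill in the ends and run nested suppression PCR.

If raising PEG proves impractical, I'll cut the first step to around 8 hours and settle for weaker enrichment.

These timings rest on narrow evidence and will shift with input, complexity, salt and PCR sensitivity. I'll therefore pilot several durations, each with and without the increase. First I'll look for product. Then I'll compare each library with the starting cDNA by qPCR. Our known transcript should rise, while abundant and rare shared transcripts should settle at similarly low levels without disappearing. I'll keep the best-enriched condition that amplifies reliably, and warn the group that modestly induced genes will probably gain less.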